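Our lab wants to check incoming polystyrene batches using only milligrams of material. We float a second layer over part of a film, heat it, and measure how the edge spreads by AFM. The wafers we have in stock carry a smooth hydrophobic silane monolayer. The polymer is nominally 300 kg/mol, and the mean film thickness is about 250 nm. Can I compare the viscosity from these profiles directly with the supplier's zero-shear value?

First measure how much the melt slides on that coating, or you could reject a good batch as too runny.

Slow levelling produces less slip than dewetting, but the remainder can exceed the film thickness. On smooth amorphous fluoropolymer, polystyrene above roughly 100 kg/mol reaches a slip length b of 300–350 nm. Its scale is the monomer size multiplied by the number of monomers between entanglements, and values of tens of nanometres belong to short chains. A no-slip fit divides the true viscosity by about 1 + 3b/h₀, with h₀ the base plus half the step. At your thickness, that plateau would mean a factor of five.

Evidence for silanes is thin, so treat this as a possible size and calibrate your own wafers. Heat an identical film on bare silicon beside the coated sample. Fit the silicon profile with b = 0 to obtain v, the ratio of surface tension to viscosity. Holding v and the thicknesses fixed, fit b on the silane by numerically solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Confirm that a second thickness gives the same b, and use the silicon viscosity for the supplier comparison.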